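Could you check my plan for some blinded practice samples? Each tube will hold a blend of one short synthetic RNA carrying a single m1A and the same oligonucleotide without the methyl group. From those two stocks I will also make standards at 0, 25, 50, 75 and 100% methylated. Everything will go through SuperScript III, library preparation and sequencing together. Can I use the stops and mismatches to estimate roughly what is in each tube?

Yes, an ordinary standard curve will do this job. Trouble comes when a signal at one site is used as the yardstick for another. In yeast 25S rRNA, for example, SuperScript III gives very different signals at two equally methylated positions. Your standards and unknowns share a single site in a single short synthetic template and are processed together. Within such a template, stops and mismatches increase roughly linearly with the methylated fraction.

For every library, add the reads that stop at the site to those that cross it with a mismatch. Divide by all reads that reach it, including the stopped ones. Plot this value against the known fraction for your five standards and fit a straight line. For each blinded tube, calculate methylated fraction = (signal − intercept) / slope.

Some methylated copies may read as unmodified, but that also happens in the standards, so the slope already allows for it. Read your unknowns off the line and report them as semi-quantitative estimates.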